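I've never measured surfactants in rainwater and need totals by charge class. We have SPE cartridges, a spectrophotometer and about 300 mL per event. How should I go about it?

I'd concentrate by SPE and run three colour assays. Collect in solvent-rinsed, detergent-free glass, refrigerate, and extract within 48 hours.

Using conditioned 500 mg cartridges at about 5 mL/min, pass the sample through C18, then load the flow-through onto graphitised carbon. Elute each into its own vial with 8 mL acetonitrile, dry under nitrogen, and redissolve in 4 mL water. Run all three assays on each extract and sum the results afterwards. The cartridges partly separate anionics from cationics, and pooling lets anionics mask them.

Use ethyl violet with sodium sulfate into toluene for anionics (about 610 nm, against SDS), disulfine blue into chloroform for cationics (628 nm, against CTAB), and cobalt thiocyanate into chloroform for nonionics (620 nm, against Triton X-100). Report totals as standard equivalents. Cationics can inflate the nonionic reading when their levels are comparable.

Run field blanks and mixed spikes first, trying acidified methanol for elution if cationic recovery is poor. Pool events if cationics or nonionics are undetectable.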